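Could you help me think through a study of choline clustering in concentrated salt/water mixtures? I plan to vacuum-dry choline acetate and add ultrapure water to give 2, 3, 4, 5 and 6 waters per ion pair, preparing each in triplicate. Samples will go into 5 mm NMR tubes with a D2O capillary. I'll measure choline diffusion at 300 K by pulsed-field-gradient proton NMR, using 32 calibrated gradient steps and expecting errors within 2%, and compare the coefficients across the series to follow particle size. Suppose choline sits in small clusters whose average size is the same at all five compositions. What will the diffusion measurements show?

Comparing diffusion coefficients as a measure of size assumes that the particles move through equivalent surroundings. In the Stokes–Einstein relation, D = kT/(6πηr), so a ratio of coefficients gives an inverse ratio of radii only if viscosity cancels. Here it will not. Going from two to six waters per ion pair takes you from about 82% to 60% salt by mass, and from a syrupy liquid to a much more mobile solution. As a rough estimate, viscosity will fall severalfold. A change of only a few percent would already exceed your expected error, while a 10% change in apparent radius would imply about 30% in volume.

Gradient calibration and triplicates cannot remove this difference. Nor can the D2O capillary, since its contents never experience the sample's viscosity.

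Correcting for it also has limits. With so little water, there is no continuous bulk solvent around separate particles, and local friction need not track bulk viscosity exactly. Water is an imperfect internal reference because the fraction bound to acetate and choline changes across the series. These effects could plausibly leave apparent size changes well above 2%, though smaller than the uncorrected trend.

You should therefore see choline diffusion rise steadily from two to six waters, probably severalfold, even though cluster size is constant. Read directly, that would falsely suggest that clusters shrink on dilution. Measure each mixture's viscosity at 300 K and compare Dη, or add a little inert, non-associating probe to the sample itself and compare its diffusion coefficient with choline's, ideally doing both. Constant cluster size should give approximately constant corrected values. Any modest remaining trend would need structural evidence, such as X-ray or neutron scattering, before you attribute it to clustering.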